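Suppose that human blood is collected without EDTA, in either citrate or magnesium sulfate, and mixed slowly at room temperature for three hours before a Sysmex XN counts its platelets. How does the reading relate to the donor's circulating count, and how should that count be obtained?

Platelets that have clumped drop out of the count. Thus, reading = true count × fraction remaining / dilution factor. After three hours of rotation, that fraction is about 0.7 in either tube, so correcting dilution still leaves a large deficit. The fraction varies too much to divide out, and must instead be kept near one. Standing gives about 0.85 in citrate and nearly one in magnesium sulfate. Therefore, count citrate immediately and multiply by 1.1, and redraw any agitated sample that reads low. For this wait, use upright, still magnesium sulfate and count by fluorescence.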